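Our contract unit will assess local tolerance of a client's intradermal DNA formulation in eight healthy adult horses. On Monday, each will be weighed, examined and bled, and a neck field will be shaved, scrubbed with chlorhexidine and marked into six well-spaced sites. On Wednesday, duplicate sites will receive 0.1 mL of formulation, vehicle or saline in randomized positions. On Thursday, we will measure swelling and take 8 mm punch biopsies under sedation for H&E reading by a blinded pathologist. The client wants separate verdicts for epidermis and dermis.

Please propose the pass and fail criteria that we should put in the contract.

The epidermal verdict is the one most at risk of misleading. Irritation grading presumes that the skin was normal before dosing, but these biopsies come three days after shaving and scrubbing. That preparation is fine for surgery, where nobody grades the surface microscopically. In horses it could leave erosion, crusting and reparative thickening on Thursday, even if the neck looks settled on Wednesday. How much is uncertain, but an absolute threshold could fail a harmless product, while subtracting a heavily damaged saline background could conceal a mild irritant.

The dermis is less exposed to this problem. Needle injury and distension are reproduced at the saline sites, the vehicle separates excipient effects from those of DNA, and randomization handles position. Mild inflammatory infiltration is plausible with DNA and should not itself mean failure. Sampling at 24 hours will miss delayed reactions to an expressed protein, but remains suitable for a verdict on acute, single-dose tolerance. The horse is the unit of assessment, and with eight animals the cutoffs are necessarily matters of judgment.

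Replace Monday's shave and scrub with clipping that leaves short stubble and a gentle saline wipe. For the contract, grade each layer from 0 to 4 and average the duplicates, covering degeneration, erosion and inflammation in the epidermis, and edema, infiltration and hemorrhage in the dermis. A layer fails if the formulation reaches grade 3 (moderate) and exceeds the same horse's saline score by at least one grade in two or more horses. It also fails if any horse has formulation-site ulceration or necrosis beyond the needle track in the epidermis, or such necrosis or vasculitis in the dermis, absent with saline. Otherwise it passes, unless saline scores reach grade 2 in three or more horses, which makes that layer inconclusive. Swelling and vehicle scores support interpretation without overturning either verdict.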